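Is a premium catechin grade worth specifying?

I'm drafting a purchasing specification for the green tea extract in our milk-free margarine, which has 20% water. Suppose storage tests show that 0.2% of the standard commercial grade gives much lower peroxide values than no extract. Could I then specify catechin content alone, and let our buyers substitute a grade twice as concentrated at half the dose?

Peroxide results belong to the whole extract, including what it does to the water's pH. In milk-free margarine, a commercial green tea extract at about your dose lowers that pH from nearly 8 to a little above 4. Catechins alone cannot do this, so equal catechin doses do not ensure equal conditions. Acidity stabilizes catechins and generally raises iron and copper solubility, and its part in the protection is unsettled. Your proposed test therefore can't supply a benefit per gram of catechin.

Treat each grade's pH as unknown until measured. Read both data sheets, then dissolve the standard grade at 10 g/L and the concentrated one at 5 g/L in your factory water. Measure both against the water alone.

Run the storage test with both grades and an extract-free control, all at the standard grade's pH, alongside your ordinary blank. Approve the half dose only if it protects equally well in that comparison, and write the water-phase pH used in the test into the recipe alongside the catechin requirement.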